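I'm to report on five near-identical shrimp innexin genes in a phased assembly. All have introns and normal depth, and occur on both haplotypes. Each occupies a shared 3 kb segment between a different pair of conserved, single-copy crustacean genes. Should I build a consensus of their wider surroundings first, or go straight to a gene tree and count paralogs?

Such close copies make me ask what was actually repeated, since a gene inside a bigger element gains a copy whenever the element does. Large endogenous DNA viruses can do this with innexins, introns included, and create a false host expansion.

For that, though, there must be a large shared unit, with similarity continuing into neighbouring genes. Mine ends after 3 kb, and beyond it each locus has its own ordinary host neighbourhood. There is no room for a virus hundreds of kilobases long, and no wider common sequence from which to build a consensus. I'll align the coding sequences, make the tree and report five host paralogs.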